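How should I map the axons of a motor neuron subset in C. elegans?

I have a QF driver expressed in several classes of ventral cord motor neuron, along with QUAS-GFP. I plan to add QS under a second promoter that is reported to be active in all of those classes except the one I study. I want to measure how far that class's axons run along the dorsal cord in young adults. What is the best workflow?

Best answer: Most people would add QS, see that the pattern has thinned, and measure whatever is still green. That assumes the repressor works in every class where its promoter is supposed to be active. The equivalent assumption fails in adult Drosophila brains, where cry-GAL80 leaves certain CRY-positive neurons labeled with at least one clock driver. Another CRY-positive cell is unlabeled in the same animals, so partial success can look convincing. I can't say that your QS line has this problem, but you can find out.

1. List every class labeled by QF alone. Any of them could own a green axon until you show that its cell bodies lack GFP. This is the step that matters most, because one silenced class tells you nothing certain about the next.

2. Prepare about ten young adults with QS and ten without. Use the same bright reporter and the same microscope settings.

3. Avoid labeling that varies at random. Extrachromosomal arrays can be lost from some cells, and a neuron missing the driver or reporter looks just like a repressed one. Use integrated transgenes.

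4. Identify the neurons independently, using counterstains or class markers in another color together with position. Count green cell bodies class by class.

5. If the unwanted classes are gone and yours remains, go ahead. If any persist, even weakly, treat the pattern as mixed.

6. With a mixed pattern, use the known anatomy of the unwanted neurons to account for their processes, and assign the rest to your class as a working guess. Axons run close together in the cord, so a neighbor could make yours seem longer than it is.

7. Check those branches and their tips with an independent driver that has a narrower pattern.

For your project, do the cell counts before measuring any lengths. If a second class is still green, take the lengths you publish from the narrower line.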